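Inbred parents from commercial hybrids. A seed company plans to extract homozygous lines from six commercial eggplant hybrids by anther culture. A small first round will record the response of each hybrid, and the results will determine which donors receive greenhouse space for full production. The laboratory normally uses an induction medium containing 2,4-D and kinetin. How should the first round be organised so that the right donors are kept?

A screen on one medium shows only what each donor does on that medium. Some eggplant × Solanum elaeagnifolium backcross lines produce callus alone under standard induction, but produce embryos on a different recipe. Whether commercial hybrids do likewise has not been established, so test any that give only callus before rejecting them. Including both media from the start saves a round.

1. Examine microspores from several anther lengths in each hybrid, and choose the length with the most vacuolate cells.
2. Prepare standard medium, containing 5 mg/L 2,4-D, 5 mg/L kinetin and 120 g/L sucrose. Also prepare the alternative, containing 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Make it in full, because nobody has isolated the change responsible for its effect.
3. Chill buds for 24 hours at 4 °C, surface-sterilise them, and divide each bud's anthers between the media.
4. Incubate both sets for eight days in darkness at 35 °C, then at 25 °C with 16 hours of diffuse light daily. Subculture every 15 days on R medium (4.55 g/L R basal mix, 30 g/L sucrose, 0.1 mg/L kinetin, 8 g/L agar).
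5. Count anthers with embryos and anthers with callus separately, at one month and at two. A combined response score can hide a switch to embryos.
6. Transfer cotyledon-stage embryos to the MS recipe with zeatin riboside omitted. Save callus emerging from inside anthers.
7. Check plants by flow cytometry. Accept diploids as microspore-derived only if nearly all the hybrid's heterozygous markers have become homozygous.

Assign the alternative medium to each hybrid for which it yields more microspore-derived embryos, and size production from that hybrid's own plant yield. Keep the others on standard medium, and attempt shoot regeneration from their callus on the zeatin riboside recipe before dropping any donor.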